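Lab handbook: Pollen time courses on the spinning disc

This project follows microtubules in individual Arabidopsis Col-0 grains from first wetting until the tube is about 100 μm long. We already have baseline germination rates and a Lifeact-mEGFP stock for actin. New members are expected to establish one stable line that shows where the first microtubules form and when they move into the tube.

Use LAT52::mCherry-MBD, which carries the MAP4 microtubule-binding domain and labels grains as well as tubes. Tubulin fusions leave grains largely diffuse, even with pollen isoforms, native promoters and matching mutant backgrounds. EB1 fusions are also unsuitable.

1. Confirm the domain's origin before ordering, because conventional MAP4 is mammalian although the pollen marker was described as Arabidopsis-derived.
2. Assemble the fusion in pCAMBIA1300 with mCherry at the N-terminus, and transform Col-0. Red leaves the green channel free for actin.
3. Take moderately fluorescent lines to homozygosity, since too much MBD can bundle microtubules.
4. Demand filaments at both stages, because labelled tubes can come from grains with no visible array.
5. Compare with anti-β-tubulin staining of wild type and drop over-bundled lines. Other groups have had mixed results, so this check is yours to make.
6. Confirm normal germination, tube growth rate and seed set to detect harm from the transgene.
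7. Apply 1.5 μM oryzalin for about 15 minutes, because true microtubules should disappear.
8. Begin recording dry grains in a humid dish before adding medium with 0.5% agarose, since assembly starts within about two minutes.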